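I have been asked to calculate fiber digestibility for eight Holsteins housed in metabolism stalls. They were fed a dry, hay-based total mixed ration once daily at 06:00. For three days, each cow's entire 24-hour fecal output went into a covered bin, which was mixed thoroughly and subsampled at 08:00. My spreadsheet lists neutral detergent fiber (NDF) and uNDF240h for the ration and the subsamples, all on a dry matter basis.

Ordinarily I would put these concentrations straight into the marker equation, which misleads if a sample reflects only one hour. Fecal uNDF240h tends to run low 0–4 hours after feeding and peak near 12, so for grab samples I would want hour 8, or hours 12 and 24 averaged.

But these came from mixed, complete daily collections. Every hour is already represented, so subsampling at 08:00 introduces no timing bias. I will calculate 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)] as usual and average each cow's three days.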